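Seeing fly salivary gland nuclei begin DNA replication raggedly after a 37°C shock, you might decide that their heat-inducible trigger gene needs more heat. In fact, 35°C synchronises them better, probably because the hotter pulse blocks transcription and cells recover unevenly. A treatment that starts a process can also hinder it when intensified.

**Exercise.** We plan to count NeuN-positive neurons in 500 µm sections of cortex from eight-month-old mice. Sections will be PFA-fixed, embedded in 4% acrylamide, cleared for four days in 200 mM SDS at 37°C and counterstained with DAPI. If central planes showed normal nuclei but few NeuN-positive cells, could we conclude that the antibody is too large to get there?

**Solution.** The plan uses one long exposure with no milder comparison, so it cannot reveal whether the preparation has begun to undo its own benefit. SDS, like the heat, is necessary but potentially harmful. We could underestimate the antibody's reach and discard a good reagent. Normal DAPI says nothing about protein epitopes.

Under these conditions, labeling can be best at one to two days and already shallower at three, probably from epitope damage. Not all laboratories find this, so test it. Clear sections from three mice for one, two, three and four days, and stain for 18–24 hours. Using fixed imaging settings, compare brightness and the depth at which background-corrected signal halves. Let those profiles set the clearing time before judging the antibody.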